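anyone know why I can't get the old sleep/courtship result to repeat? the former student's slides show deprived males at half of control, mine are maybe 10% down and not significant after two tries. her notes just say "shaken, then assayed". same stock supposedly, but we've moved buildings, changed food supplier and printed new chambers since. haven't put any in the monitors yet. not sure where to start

My best bet is that your males aren't losing enough sleep, so start with the monitors. Record two baseline days, then shake on your usual schedule alongside undisturbed controls. Look for over 90% night sleep loss and a morning rebound, since shaking itself can trigger beam counts. If they're sleeping through it, try 2 seconds at random within every 20 seconds.

Next is timing. Even a sleepless 12-hour night can leave courtship near normal at lights-on, so if that's your schedule, try 16 hours, from lights-off until 4 hours after lights-on, with controls tested at the same time. Recovery sleep can also erase the effect, so shake until transfer and film within 30 minutes, without anaesthesia. Ask the former student for her start and stop times, delay, male age, housing and female type, or check her raw files and timestamps. She may have shaken for longer or finished later.

Then compare your control scores with hers. If yours are higher, smaller chambers may make courting so easy that they hide a deficit, so try her dimensions. If they're lower, suspect the new room, food or chamber odours. Wash and air the chambers, and test at 25 °C and 50 to 60% humidity.

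Once deprivation is confirmed, run about 40 males per group over three days, scored blind, with old and new chambers if you can. If that's still flat with 16 hours of shaking, try the old food and a backup of the stock once. After that, I'd suspect the original overestimated the effect, especially if it was one small experiment.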